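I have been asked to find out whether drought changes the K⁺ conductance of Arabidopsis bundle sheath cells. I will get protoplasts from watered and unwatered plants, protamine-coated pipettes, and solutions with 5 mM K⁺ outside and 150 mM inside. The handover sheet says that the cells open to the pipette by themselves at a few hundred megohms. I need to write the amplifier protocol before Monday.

My instinct is to wait at −70 mV for the seal to tighten. But these cells open before a gigaseal exists, and negative holding then often makes inward current grow until they die.

So I will command 0 mV before contact and wait for the current to fall and level off, usually within ten minutes. I will also return there for 20–30 seconds between pulses. K⁺ channels will stay open, so leak subtraction goes off. This advice comes from one laboratory, so I will watch drift and survival in my first cells.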